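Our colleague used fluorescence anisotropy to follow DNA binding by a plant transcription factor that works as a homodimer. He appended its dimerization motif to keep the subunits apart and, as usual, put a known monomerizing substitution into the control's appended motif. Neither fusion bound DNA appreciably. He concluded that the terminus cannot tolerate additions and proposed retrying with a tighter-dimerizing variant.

His conclusion is premature. A substitution that breaks a dimer when both subunits carry it may leave a tethered motif fully able to cover an intact interface. The tighter variant might simply clasp that motif more strongly.

He should scramble the appended residues so the key contacts lose their register, retain the linker, and repeat matched titrations beside unfused and native-tail proteins. Normal binding by the scramble would support a specific block. Because experience with this control is limited, he should recheck it against unfused protein in each new variant or buffer.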